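Digesting lactoferrin with pepsin is meant to reveal whether fragments of this milk protein can inhibit bacteria. The usual heat step that ends digestion can remove much of that activity, possibly by making some fragments aggregate. A promising candidate is then rejected.

A survey of which worms a microsporidian parasite infects can mislead similarly. Spores from the freezer may fail in marginal hosts that fresh spores infect, probably because freezing or age has weakened them. Those worms are recorded as resistant. Each time, a selective loss during ordinary heating or cold storage is taken for a fact of biology.

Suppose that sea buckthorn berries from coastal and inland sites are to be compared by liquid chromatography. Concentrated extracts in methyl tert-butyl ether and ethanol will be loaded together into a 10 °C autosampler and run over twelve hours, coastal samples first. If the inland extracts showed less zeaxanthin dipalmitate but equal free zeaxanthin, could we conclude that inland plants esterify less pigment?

The chilled wait occupies the place of the heat step and the freezer, and the inland extracts receive more of it. The diester is the sensitive component. Its signal can drop by around a tenth an hour at 10 °C, even in this solvent, while free pigments hold steady. Sea buckthorn oil may alter that rate, but the queue alone might create the supposed regional difference. The conclusion would be unsafe.

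Unlike the losses above, this one probably arises from crystallization, which offers a simple check. Warm a late vial to room temperature, mix it and reinject it. A restored peak would support precipitation.

For the comparison itself, avoid chilling these very apolar esters. Keep the tray at 20 °C, rely on 0.1–0.2% butylated hydroxytoluene in the extraction solvent to restrain oxidation, and interleave the sites. First verify, with hourly injections of the richest extract, that the diester peak lasts the full twelve hours.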